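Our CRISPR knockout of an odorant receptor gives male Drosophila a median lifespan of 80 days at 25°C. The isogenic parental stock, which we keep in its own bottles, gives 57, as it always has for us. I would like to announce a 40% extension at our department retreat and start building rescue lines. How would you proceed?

First rule out a sick parental stock. Nora virus often persists without symptoms, and limited evidence suggests it can shorten control life enough to produce your 40%. Always getting 57 days is no comfort when healthy flies can reach 70–90.

Run RT-qPCR on both stocks, using flies aged three weeks or more. Bleach embryos of both (3%, three minutes, two rinses), and recolonize from fresh food, never from untested flies' droppings. Confirm that descendants and aged experimental flies stay negative, since cleaned lines get reinfected. Remeasure lifespan, and build rescue lines if the knockout still wins.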